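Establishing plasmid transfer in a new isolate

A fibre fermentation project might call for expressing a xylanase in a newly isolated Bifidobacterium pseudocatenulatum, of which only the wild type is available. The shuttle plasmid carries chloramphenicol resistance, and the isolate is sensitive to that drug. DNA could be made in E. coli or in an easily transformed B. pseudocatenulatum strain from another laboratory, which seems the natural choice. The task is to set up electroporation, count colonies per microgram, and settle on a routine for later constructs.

The proposed donor shares the recipient's species but is a different strain, and protection from restriction cannot be assumed to carry over. In B. longum DSM 20219, plasmid from another B. longum strain transforms worse than unmethylated E. coli plasmid. How widespread this penalty is remains unknown. Treat unmethylated DNA as the starting point, and make the relative prove itself in the new isolate.

1. Prepare the same plasmid from the relative, from dam⁻ dcm⁻ E. coli such as JM110, and from ordinary E. coli, which may do just as well. Check quantity and integrity on a gel.
2. As starting conditions, grow the isolate anaerobically at 37°C in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill it, wash twice in cold 10% glycerol and concentrate 75-fold. Use this single batch throughout.
3. Set up three 100 µL aliquots per source, each with 1 µg of plasmid, plus a no-DNA control. Hold them on ice for 15 minutes.
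4. Pulse for 5 ms in 1 mm cuvettes, using one voltage for all sources. The nominal 1.5 kV/cm is unusually low and may mean 1.5 kV, so the setting needs tuning.
5. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, and plate on 10 µg/mL chloramphenicol. The control should remain clear.
6. Divide each colony count by the fraction plated and the micrograms used.

If one source clearly wins, adopt it. If they tie, use the easiest. If all are poor, try a small plasmid with the same replicon and marker. Colonies then show that the pulse, selection and replicon work, while failure leaves restriction possible and calls for checking those basics too. Once they work, if the full construct still transforms poorly, build a donor from the isolate itself. Put early stop codons in its restriction endonuclease genes, preserve its methyltransferase and specificity genes, and prepare later constructs there.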